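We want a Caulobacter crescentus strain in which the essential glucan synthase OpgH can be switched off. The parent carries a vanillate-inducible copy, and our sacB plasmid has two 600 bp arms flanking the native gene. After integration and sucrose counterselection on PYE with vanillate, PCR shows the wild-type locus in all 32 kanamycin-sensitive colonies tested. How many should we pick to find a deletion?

Most people would pick another hundred, since equal arms predict half deletions. But a colony requires both recombination and survival. If deletion cells survive construction at a rate s relative to wild-type segregants, their share is f = s/(1+s). The chance of missing them in n independent colonies is (1−f)^n.

With equal survival, 32 misses would occur about once in four billion attempts. Solving (1−f)^32 = 0.05 puts f below about 9%, and it could be almost zero. Extra picking cannot raise s, so change the medium first.

OpgH depletion construction can fail in PYE even though finished strains grow normally there with inducer. PYE has low osmolarity, the condition in which periplasmic glucans protect the envelope, although that explanation is unproven.

Verify the inducible copy, then rebuild at 30°C in M2G minimal medium with 0.5 mM vanillate. Because the vulnerable stage is unknown, use it for recovery, integrant selection, outgrowth, sucrose plates and patching. Allow three to five days per plating. Test about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the arms, and confirm that hits need vanillate.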